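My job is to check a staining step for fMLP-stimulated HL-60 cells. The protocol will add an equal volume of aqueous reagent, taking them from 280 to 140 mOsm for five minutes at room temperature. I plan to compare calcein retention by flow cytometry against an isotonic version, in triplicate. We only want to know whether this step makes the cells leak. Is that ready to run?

This resembles experiments in which an applied dose is taken as proof of a mechanical change. Cells can compensate, so the change may never arrive. Stimulated HL-60 cells can show no detectable rise in membrane tension at 140 mOsm, though they tighten at 70. Findings vary between labs, and anyone making a claim about tension should check it by pulling tethers.

But compensation misleads only if my conclusion relies on tension having risen. Mine concerns the staining step itself. If the cells buffer the shock and keep their dye, that is a true answer, and a harsher dilution would test a protocol that nobody intends to use. I'll run the planned 140 mOsm comparison in triplicate and report calcein retention.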